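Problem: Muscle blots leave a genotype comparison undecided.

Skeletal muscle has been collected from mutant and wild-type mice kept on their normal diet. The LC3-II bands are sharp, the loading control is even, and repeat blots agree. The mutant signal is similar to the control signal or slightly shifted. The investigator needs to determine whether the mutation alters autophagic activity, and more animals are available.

Cause: LC3-II is continually made and destroyed, so its abundance cannot establish turnover. You need to measure its buildup while colchicine restricts clearance.

Remedy: The first step matters most, because an assay without accumulation can conceal a real difference.

1. Validate the response in fed wild types. Give 0.4 mg/kg colchicine or vehicle intraperitoneally at 0 and 24 hours, and dissect the tibialis anterior at 48 hours. This usually raises LC3-II with chow present. Some laboratories see no rise, for unknown reasons, so look for a clear one yourself.
2. Choose group sizes from the variance of that pilot. Five animals per group will reveal only large effects.
3. Assign each genotype to fed vehicle and fed colchicine groups on that schedule. These suffice for basal flux if validation succeeded.
4. If validation failed, or you need induced flux, add matching groups fasted during treatment. Do not escalate the drug, as 0.6 mg/kg can be fatal.
5. Obtain explicit approval before fasting. Two days without food can remove about a fifth of body weight and reach humane endpoints. Supply water, monitor closely, and pilot the shortest fast that yields accumulation. The combination has been used in males of four to five months, and frailer mice may not tolerate it.
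6. Run the genotypes on the same blot with ample protein, such as 100 µg per lane, and normalize to a loading control.
7. Subtract the vehicle mean from the colchicine mean for each genotype and diet. Test the genotype-by-colchicine interaction within each diet.
8. Check any difference against vesicle counts in electron micrographs and LC3 mRNA. Avoid relying on p62 alone, which can increase in fasted muscle.

If fed controls stay flat: Record basal flux as unresolved. Fasted results apply only to induced flux. Myotubes exposed to 200 nM bafilomycin A1 for 3.5 hours may uncover a basal difference.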